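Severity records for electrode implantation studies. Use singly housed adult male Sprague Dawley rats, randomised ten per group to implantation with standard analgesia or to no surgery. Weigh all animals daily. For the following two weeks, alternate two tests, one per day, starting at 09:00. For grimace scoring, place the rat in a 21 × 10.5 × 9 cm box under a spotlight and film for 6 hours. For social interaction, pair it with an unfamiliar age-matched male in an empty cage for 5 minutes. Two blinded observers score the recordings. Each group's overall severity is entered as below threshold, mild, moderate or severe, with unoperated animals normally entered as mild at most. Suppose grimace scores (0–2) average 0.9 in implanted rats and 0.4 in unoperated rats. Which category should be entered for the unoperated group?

The unoperated rats escape surgery, but their category must cover everything else done to them. Five minutes with an unfamiliar male is unlikely to cause lasting distress unless they fight. Daily weighing adds little, and a few weeks of single housing would ordinarily be mild.

The filming box matters much more. A few minutes in it would be mild, but an adult male's body is roughly as long as the box, and 9 cm of height prevents rearing. Six hours is therefore prolonged close confinement, repeated seven times during the rats' normal sleep period, with no food or water mentioned. The spotlight is aversive to albino rats, may damage their retinas and could heat the box. This resembles a schedule used deliberately to induce chronic restraint stress, so you cannot assume they will habituate.

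The score of 0.4 does not establish mildness. Grimace scoring mainly detects pain, and squinting or dozing can distort it. The 0.5 difference suggests an added burden from surgery, but says nothing about the burden both groups share. With no unconfined group, even poor weight gain could pass as normal.

Enter moderate for the unoperated group as the protocol stands, reviewing upwards any animal with marked weight loss, overheating or persistent behavioural deterioration. Before starting, I would ask the veterinarian and welfare body to approve filming for roughly 10 to 30 minutes after habituation, under dim light in a roomier enclosure or the home cage. Mild would then be a reasonable expectation.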